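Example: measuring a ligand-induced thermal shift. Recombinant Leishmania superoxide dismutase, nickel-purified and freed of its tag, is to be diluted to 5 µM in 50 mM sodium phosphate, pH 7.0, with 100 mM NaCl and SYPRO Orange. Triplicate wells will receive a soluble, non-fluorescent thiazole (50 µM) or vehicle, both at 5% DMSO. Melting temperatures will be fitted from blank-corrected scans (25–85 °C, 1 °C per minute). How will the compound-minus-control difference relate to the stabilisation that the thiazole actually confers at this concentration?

My first thought is whether 5% DMSO disturbs the fold enough to distort the comparison. It can change protein hydration and weaken hydrophobic packing, and at this level I would roughly expect a melting temperature to fall by anything from almost nothing to a couple of degrees. However, both sets of wells contain the same amount, so that shared offset subtracts out. To change the answer, DMSO would have to partly unfold the enzyme or compete substantially for the thiazole's site. Leishmania superoxide dismutases are compact iron enzymes, and nothing here suggests that kind of sensitivity.

Next I wonder whether the compound could alter the reporting of unfolding. It is soluble and non-fluorescent, so dye-binding aggregates and added background are unlikely, and the blanks remove protein-independent signal. Modest quenching would change the height of the curve while leaving its midpoint in place. A false shift would need interference that changes sharply across the transition, which I have no reason to expect.

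I also consider whether the thiazole could act on something left over from purification, such as nickel held by the tag. The tag has been removed, though, and a thiazole ring alone is a weak metal ligand. Trace nickel would have to affect a substantial fraction of the enzyme, and the compound would have to strip it away, for this to mimic stabilisation. That seems remote.

I therefore expect the compound-minus-control difference to match the stabilisation actually conferred by 50 µM thiazole in this buffer, within a fitting and well-to-well error of roughly a few tenths of a degree. Phosphate holds its pH well during heating, and the tenfold ligand excess keeps the free concentration close to nominal. The site need not be saturated, because the question concerns the shift at this concentration, and I see no reason for a systematic overestimate or underestimate.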